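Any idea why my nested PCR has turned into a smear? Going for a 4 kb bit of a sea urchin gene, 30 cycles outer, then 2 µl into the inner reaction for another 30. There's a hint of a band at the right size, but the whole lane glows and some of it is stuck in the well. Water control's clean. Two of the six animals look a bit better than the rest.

My best bet is too much amplification. After 30 outer cycles, 2 µl of neat product can be an enormous input, and another 30 cycles lets the products prime on each other, making a smear and tangles that stick in the well.

Dilute your existing outer product 1:100, 1:1,000 and 1:10,000, and put 1 µl of each into a 25 µl inner reaction, sampling at 15 and 20 cycles. Use one good and one poor animal, and run the outer products on the same gel. If the band sharpens with dilution, you have your answer, and can cut the outer round to 20–25 cycles in future.

If it doesn't, I'd consider these causes in order:

- The primers may be binding elsewhere, especially if the outer product is already smeared. Try an annealing gradient from about 60 to 68 °C, with 0.2 µM primers and a hot-start, long-range enzyme. Use its recommended extension time, usually 30–60 seconds per kb.
- The DNA may be dirty or degraded, which could explain the differences between animals. Check it on a gel, then try 10–50 ng alongside a tenfold dilution. Improvement on dilution suggests inhibitors, so clean it up, whereas badly fragmented DNA needs re-extracting.
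- The primers may mismatch some alleles, since sea urchins are very polymorphic. Suspect this if the same four animals stay poor despite good DNA, and move the primers into conserved coding sequence.

It's also worth trying the inner primers directly on genomic DNA for 30–35 cycles, as you may not need nesting at all. Failing that, amplify two overlapping pieces of a little over 2 kb each.

If you just need some product quickly, stab the faint band with a pipette tip under blue light, swirl it in 50 µl of water and reamplify 1 µl for 15–20 cycles. Sequence it to confirm its identity, bearing in mind that two alleles with different indels will scramble a Sanger trace.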